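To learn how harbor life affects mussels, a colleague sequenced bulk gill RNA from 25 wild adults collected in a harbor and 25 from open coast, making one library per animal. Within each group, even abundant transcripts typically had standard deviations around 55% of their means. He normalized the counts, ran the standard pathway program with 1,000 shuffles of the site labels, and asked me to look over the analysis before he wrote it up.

His choice of gene-set enrichment analysis with phenotype permutation is appropriate.

That test can mislead when replicates have very little biological variation, as sometimes happens with clonal cultures or inbred animals. Under those conditions, heavily sequenced genes earn outsized signal-to-noise scores, which vanish on relabeling and can make their sets seem enriched without cause. An unweighted, preranked analysis is then preferable.

The relevant detail here is the 55% variation among animals for abundant transcripts. At high counts, dispersion is approximately the squared coefficient of variation, which puts it near 0.3. Differences between mussels thus outweigh counting noise for all but weakly expressed genes, and a given fold change scores about the same at a hundred reads as at ten thousand. The source of the distortion is missing.

Switching to gene-set permutation would only give up the protection that label shuffling offers against correlated genes. I told him to keep the analysis and write it up, reporting enrichment scores, false discovery rates and leading-edge genes as differences between the two sites.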